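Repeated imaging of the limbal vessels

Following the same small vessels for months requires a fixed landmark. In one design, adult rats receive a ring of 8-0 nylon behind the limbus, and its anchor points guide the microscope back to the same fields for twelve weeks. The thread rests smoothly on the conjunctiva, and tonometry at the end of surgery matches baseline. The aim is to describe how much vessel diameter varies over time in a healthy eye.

An eye fitted in this way may not stay healthy. A flat ring appears to tighten gradually, and within three to five weeks it can roughly double intraocular pressure, even in a fully grown eye. The images would then record vessels under sustained hypertension.

Tie the ring very loosely, so that space is visible between each exposed span and the conjunctiva. Inspect it after the last throw and replace it if it has flattened. Neither easy passage of forceps nor a normal postoperative pressure is sufficient, since flat rings pass both checks.

Because no safe clearance has been established, photograph pilot eyes, follow them for at least five weeks, and reproduce the fit of those whose pressure stays normal. In the main series, take awake pressures weekly at a fixed hour. Decide beforehand what qualifies an eye, for example at least 80% of readings below 20 mmHg, with the cutoff checked against your baselines. Examine individual trends, report exclusions, and allow spare rats, since some loose rings also raise pressure. The evidence is limited to one strain and one knot, so other arrangements need the same checks.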